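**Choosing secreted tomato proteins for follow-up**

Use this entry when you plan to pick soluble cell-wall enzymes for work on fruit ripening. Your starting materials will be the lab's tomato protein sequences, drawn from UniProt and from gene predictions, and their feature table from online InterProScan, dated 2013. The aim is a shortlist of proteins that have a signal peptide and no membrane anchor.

1. **Mark each UniProt-identical protein with no listed anchor as undetermined.** In BACE-family proteases, the service of that date left out terminal helices from exact matches. Whether plant enzymes were affected is unknown, so take the precaution before filtering on blank cells. Compare actual residues, since a gene prediction can also match an entry.

2. **Run TMHMM and SignalP directly on those proteins.** This is the essential step, as it finds segments omitted in this way. Alternatively, resubmit a working copy with one conservative substitution, placed away from the ends and from hydrophobic stretches to keep those regions intact. Log the edit and use the original for everything else.

3. **Inspect the ends of gene predictions.** Compare them with transcripts and with homologs found by BLASTP, because a truncated model can lack its anchor.

4. **Read each helix by its position.** An N-terminal one may be the signal peptide, while a C-terminal one beyond the catalytic domain supports anchoring.

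5. **Build the shortlist.** Keep complete proteins with a signal peptide in which a transmembrane predictor has run and found no anchor.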